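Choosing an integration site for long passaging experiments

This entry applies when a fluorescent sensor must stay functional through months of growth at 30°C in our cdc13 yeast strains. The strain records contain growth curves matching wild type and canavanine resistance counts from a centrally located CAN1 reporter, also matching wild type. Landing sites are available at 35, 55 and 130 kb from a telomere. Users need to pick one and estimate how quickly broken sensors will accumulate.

Mutation counts can be dominated by a small minority of cells that growth curves never reveal. With weak capping, those cells can expose highly mutable single strands more than 70 kb inward, while central reporters stay normal.

1. Default to the 130 kb site, because the added risk ends at around 90 kb.
2. If you need another site, budget for roughly seven times the baseline rate at 35 kb and four times at 55 kb. Absent selection, a fourfold rate reaches your tolerated fraction of broken sensors in about a quarter of the generations.
3. Test the site with a sole copy of CAN1, because these estimates derive from a single allele and arm. Include a capping-proficient control.
4. Take twelve or more cultures per strain from 23°C stocks, grow at 30°C, and select at 23°C, which confines uncapping to the growth period.
5. Convert mutant frequency f and final cell number N to a rate using μ = f/ln(Nμ). Compare medians with 95% confidence intervals, since jackpots distort means.
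6. For sites distal to every essential gene, add linked ADE2. On low adenine, white resistant colonies indicate mutation and red ones indicate arm loss. Budget for both, because either destroys a sensor.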